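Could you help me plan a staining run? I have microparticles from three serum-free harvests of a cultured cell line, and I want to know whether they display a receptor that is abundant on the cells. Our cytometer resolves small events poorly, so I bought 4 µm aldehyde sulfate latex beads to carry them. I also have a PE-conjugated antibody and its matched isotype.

Most people would first couple the particles, stain them and call anything above isotype positive. However, your antibody may cling to receptor-free particles more than the isotype does, giving a false shift in all three harvests.

Build the run around particles from cells confirmed to lack the receptor, ideally several lines. Harvest them exactly as you did yours, and stain equal amounts with the same filtered, titrated conjugate at one concentration. Add a known positive preparation.

Before using up samples, try the antibody on empty beads blocked with glycine plus 5% bovine serum albumin. Laboratories disagree about whether blocking keeps antibody off latex. If those beads stay bright, try staining and washing the particles before coupling, taking an antibody-only tube through every step to reveal carried-over aggregates. Neither order has been shown to be superior, so retain the receptor-negative particles whichever you choose.

Finally, subtract their fluorescence from your test value. Claim detection only if the difference repeatedly exceeds the spread among negative preparations. Otherwise report no specific staining detected, which does not prove absence.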